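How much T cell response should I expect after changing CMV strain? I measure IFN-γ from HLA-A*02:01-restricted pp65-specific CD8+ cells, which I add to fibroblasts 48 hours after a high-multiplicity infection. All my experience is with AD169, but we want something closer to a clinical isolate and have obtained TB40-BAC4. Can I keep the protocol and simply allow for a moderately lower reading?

The telling detail is that your A*02:01-restricted cells first meet their targets at 48 hours. With TB40-BAC4, recognition at that point can be at background, and IFN-γ given before or after infection may not restore it.

The virus lacks US2, US3 and US6, but it keeps US11. The apparent resistance of pp65 to US11 probably comes from AD169's exceptional antigen load, which is presented before evasion sets in. Applying a modest discount to AD169 can therefore predict a signal that never appears. I would proceed this way.

1. Match the allotype to the immunoevasins. A*02:01 is sensitive to US11, whereas C*07:02 largely resists it. Do not assume the same of other HLA-C allotypes.
2. Leave TB40-BAC4 supernatants undiluted, and titrate only positive controls.
3. Prepare uninfected, peptide-loaded and AD169-infected targets from one fibroblast line carrying both allotypes. C*07:01 is no substitute.
4. Put a C*07:02-restricted IE-1 clone on parallel infected wells. To boost this control, give targets 300 U/mL IFN-γ for 72 hours before infection, washing before T cells go in.
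5. If you need a pp65 response, try earlier addition, without counting on it. Receptor-engineered cells added at infection can respond within 24–48 hours at multiplicities of 0.1–1, and higher avidity helps.

Report each response as (infected − uninfected) / (peptide-loaded − uninfected). If pp65 scores near zero while peptide and the HLA-C clone work, that epitope is poorly presented. If both effectors respond only to peptide, check infection by IE-1 staining. Blaming US11 specifically requires a matched virus without it.

This loss rests on limited evidence, its mechanism is inferred, and labs disagree. Find out whether it applies to you by varying timing, dose and effectors separately with a single virus stock.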